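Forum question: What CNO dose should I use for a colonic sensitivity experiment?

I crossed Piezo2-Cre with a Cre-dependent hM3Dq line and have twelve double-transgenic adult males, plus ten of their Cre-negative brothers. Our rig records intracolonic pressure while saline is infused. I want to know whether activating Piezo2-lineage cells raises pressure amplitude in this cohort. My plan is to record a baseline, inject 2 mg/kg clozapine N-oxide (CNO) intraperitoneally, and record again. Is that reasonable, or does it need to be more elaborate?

Best answer: Your plan is reasonable. This cross does have a serious hazard, but it arises in females, where ordinary CNO doses cause labored breathing or death and neither dose reduction nor intrathecal delivery has provided a usable window. Females need the receptor restricted to colonic afferents from the outset. Your animals are all males, which tolerate 1–3 mg/kg intraperitoneally, so go ahead with the mice you have.

1. Confirm each genotype and weigh each mouse on the recording day. At 2 mg/kg, a 25 g mouse receives 50 µg of CNO.
2. Record baseline pressure during saline infusion. Keep catheter position, infusion rate and handling the same across animals and sessions.
3. Inject the CNO intraperitoneally and observe the mice as you would after any drug.
4. Record again within one to two hours, using the same delay for every animal.
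5. Put the Cre-negative brothers through the identical procedure, including CNO. They account for effects of the drug itself and of repeated infusion. Mix the genotypes across recording days.
6. With genotype concealed, calculate each mouse's mean pressure amplitude after CNO minus its mean at baseline.
7. Compare these changes between genotypes, treating the mouse as the unit, and report the difference with its confidence interval.

A larger rise in the double-transgenic mice supports the conclusion that activating the Piezo2 lineage increases colonic sensitivity in males. Word it that way, since the receptor is expressed throughout the lineage and the experiment does not isolate the neurons supplying the colon. The published support for this timing is limited, so check in your first few animals that the response falls within your recording window. You have no need for extra surgery or a reduced dose to answer the question you asked.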